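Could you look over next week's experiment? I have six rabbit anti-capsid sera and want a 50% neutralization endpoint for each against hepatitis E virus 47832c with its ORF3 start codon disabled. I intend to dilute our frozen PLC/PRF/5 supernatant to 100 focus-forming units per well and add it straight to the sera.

Add a detergent step before the sera go in. Despite lacking ORF3, this virus comes out of PLC/PRF/5 cells wrapped in a membrane that covers its capsid epitopes, so even your best serum would appear inactive. Handle it like wild type by incubating clarified supernatant with 1% sodium deoxycholate for 2 hours at 37°C, then ultrafiltering in a 50,000 molecular weight cutoff unit. The uncovered capsids stay infectious. Titrate the retained material, and use 100 focus-forming units of it per well against fourfold dilutions of all six sera.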